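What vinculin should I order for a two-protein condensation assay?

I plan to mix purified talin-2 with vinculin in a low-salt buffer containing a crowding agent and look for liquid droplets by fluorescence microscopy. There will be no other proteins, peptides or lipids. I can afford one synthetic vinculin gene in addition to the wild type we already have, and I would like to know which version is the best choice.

Best answer: Order full-length human vinculin with N773A, E775A, K944Q, R945Q and K1061Q together. With nothing else present to open talin-2, vinculin needs both of its head–tail contacts disrupted. The popular N773A/E775A mutant weakens only one and gives essentially no droplets. The isolated D1 domain also fails, probably because binding talin does not by itself link talin dimers. Use your wild type as the negative control. This requirement comes from low-salt, crowded conditions in vitro, so retest it against the double mutant if you change buffers.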